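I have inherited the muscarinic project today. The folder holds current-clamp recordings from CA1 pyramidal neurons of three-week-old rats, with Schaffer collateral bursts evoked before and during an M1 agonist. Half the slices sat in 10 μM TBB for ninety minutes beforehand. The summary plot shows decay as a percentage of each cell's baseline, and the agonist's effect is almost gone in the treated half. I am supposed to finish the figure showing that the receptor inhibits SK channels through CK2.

Every baseline in the treated group was recorded after ninety minutes in TBB. CK2 inhibitors can slow EPSP decay themselves, even when SK channels are blocked, so these EPSPs may have had little room to lengthen. The agonist could still be removing half the SK current. Setting each baseline to 100% would hide that shift, and steady input resistance would not rule it out.

I need to base the figure on the current itself.

1. I will incubate separate slices for at least an hour in vehicle, 10 μM TBB, 10 μM TMCB as a second CK2 inhibitor, or 200 nM Go6976 to test PKC.
2. I will use perforated-patch voltage clamp, with 80 μg/ml gramicidin in a potassium-based internal. The bath gets 1 μM TTX and 10 μM XE-991 to remove sodium and KCNQ currents.
3. I will step from −50 to +10 mV for 100 ms and measure the outward tail back at −50 mV, first at baseline, then in agonist, then in 100 nM apamin.
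4. Each cell gives me a remaining SK fraction, F = (I_agonist − I_apamin)/(I_baseline − I_apamin).
5. I will compare each inhibitor with vehicle, using confidence intervals. If CK2 is required, both TBB and TMCB should push F toward 1.

Before reusing the old recordings, I will compare their raw baseline time constants. I will also wash TBB onto untreated cells for 20–30 minutes, with and without prior apamin, and see whether TMCB reproduces the apparent block. Labs disagree on these drug effects, so I need to check them here. Extra slowing in apamin would make the old plot inconclusive.

Even if F stays at the vehicle level, I should word the legend carefully. A small sample cannot exclude a partial CK2 role, and somatic currents may miss regulation in spines.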